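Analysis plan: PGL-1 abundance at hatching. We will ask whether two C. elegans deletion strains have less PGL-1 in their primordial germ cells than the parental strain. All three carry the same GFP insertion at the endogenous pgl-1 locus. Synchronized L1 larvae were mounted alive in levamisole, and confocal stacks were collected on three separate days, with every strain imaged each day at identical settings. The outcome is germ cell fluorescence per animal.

A dim signal in one strain can be an artifact when L1s are opened with pronase for antibody staining. Strains can need anywhere from 7 to 30 minutes, and occasionally resist even that, so a common digestion time can exclude antibody from some. Such experiments require stopping each tube when fragments and single cells begin to increase. Here, the larvae were imaged alive and make their own fluorophore. No staining reagent has to cross the cuticle, so we will use the standard intensity comparison.

1. Code the filenames so that the analyst cannot see the genotype.
2. Exclude stacks in which the animal moved or either germ cell was incompletely captured. Check for saturation, and report exclusions by strain after decoding.
3. Outline both germ cells using the same rule throughout, consulting the transmitted-light image where available so that faint cells are not overlooked.
4. Measure background in nearby tissue, avoiding autofluorescent gut granules.
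5. For each slice, calculate corrected fluorescence as integrated intensity minus the product of outlined area and mean background. Sum across the slices containing each cell.
6. Average the two cells to give one value per animal, and then average the animals for each strain and day.
7. Fit a linear model to the logarithms of those means, with strain as the factor of interest and day as a block. Inspect the residuals, and compare each deletion with the parent using Dunnett's adjustment.
8. Report fold changes with 95% confidence intervals, and plot individual animals colored by day.

A reduction that is consistent across days, with an interval excluding no change, will be interpreted as less tagged PGL-1 in that strain's germ cells.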